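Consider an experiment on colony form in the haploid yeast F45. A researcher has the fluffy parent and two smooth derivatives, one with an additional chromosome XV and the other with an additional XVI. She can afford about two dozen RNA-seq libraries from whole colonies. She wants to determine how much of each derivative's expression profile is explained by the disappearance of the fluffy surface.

Most people would first delete FLO11 and attribute whatever the deletion shares with the derivatives to smoothness. The overlap is impressive, covering most of their strongest changes, but the inference fails. Deleting the cell wall gene CIS3 also removes fluffy structure and has little effect on expression. A smooth surface is therefore insufficient to cause much of the flo11Δ response, and the estimate should be founded on cis3Δ.

Begin by constructing two independent isolates of each deletion in the parent. Grow these, the parent and both derivatives together for four days on YPD plates containing 2% glucose, and verify that the deletions are smooth. Three whole-colony replicates of each require 21 libraries.

Calculate fold changes relative to the parent from the same batch. A serviceable adjustment for each derivative is to normalize without its duplicated chromosome and divide that chromosome's expression values by two.

Now select each derivative's most responsive genes and examine how far they move in each deletion. Avoid relying on genome-wide correlation, which is similarly modest for both controls. Changes of comparable size and direction throughout the smooth strains are candidate consequences of smoothness. Those matched by flo11Δ alone should be reported as reproduced by FLO11 deletion.

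Is this certain to isolate the effect of colony structure? No. It does expose changes that visible smoothness is not enough to cause, but both deletions retain irregular edges, so some aspects of shape go uncontrolled. The reason for their different profiles is also an open question. Absence of Flo11 may feed back on morphology signaling. Alternatively, reduced adhesion may change how cells pack and obtain nutrients and oxygen, in which case cis3Δ could underestimate the influence of internal architecture. In other backgrounds or growth conditions, check its appearance and expression before relying on it.

For this experiment, sequence both deletions and use cis3Δ to estimate the contribution of visible smoothness.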